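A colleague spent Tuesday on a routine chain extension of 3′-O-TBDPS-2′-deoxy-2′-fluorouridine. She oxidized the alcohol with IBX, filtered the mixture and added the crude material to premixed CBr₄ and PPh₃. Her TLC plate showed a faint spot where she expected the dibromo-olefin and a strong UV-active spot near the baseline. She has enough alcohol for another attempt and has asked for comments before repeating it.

Most chemists would dry everything again, add more reagent and warm the flask. That is unlikely to help, because this polar material is typically a dead end, possibly formed when unprotected uracil reacts with the 5′-aldehyde. She should protect N3 instead. That means masking the 5′-hydroxyl with dimethoxytrityl, then using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. After detritylating and confirming that the imide NH is absent, she can repeat her oxidation and olefination, expecting about 50% across those two steps.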